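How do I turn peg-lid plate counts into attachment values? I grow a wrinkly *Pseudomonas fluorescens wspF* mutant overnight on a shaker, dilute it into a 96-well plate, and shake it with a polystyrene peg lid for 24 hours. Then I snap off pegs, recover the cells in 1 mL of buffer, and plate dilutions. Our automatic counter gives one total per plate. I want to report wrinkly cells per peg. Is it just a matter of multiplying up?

**Best answer:** Look at the plates first, because your counter may be adding two kinds of colony together. Matrix is costly, and smooth variants, probably carrying suppressor mutations, can spread during a single shaken overnight. They can end up on the peg alongside wrinkly cells.

Score smooth and wrinkly colonies separately against ancestral colonies of the same age. For each type, calculate:

CFU per peg = colonies × dilution factor × recovery volume / plated volume.

Report total CFU, wrinkly CFU, and smooth / (smooth + wrinkly) for every replicate. If a third are smooth, your current total overstates wrinkly CFU 1.5-fold.

Next time, start at least three cultures from separate wrinkly colonies and plate each inoculum too, so you can see whether the mixture predates the pegs. Disperse aggregates before sampling, since a whole wrinkly clump gives just one colony. Restreak some smooth colonies to confirm that they stay smooth.

Allow for roughly one to two smooth colonies in five. That estimate rests on narrow evidence from beads, so let your own plates supply the figure for pegs.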